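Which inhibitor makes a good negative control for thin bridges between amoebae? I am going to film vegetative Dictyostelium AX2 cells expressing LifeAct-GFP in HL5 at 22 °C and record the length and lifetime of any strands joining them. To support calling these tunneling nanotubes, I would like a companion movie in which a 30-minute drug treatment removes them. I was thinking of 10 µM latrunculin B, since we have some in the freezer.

Get some cytochalasin D. Your proposed treatment makes nanotubes more than ten times as frequent in these cells, with most of the excess gone half an hour after washout. Bridges that survive it could be perfectly real nanotubes, and you might wrongly dismiss them. Cytochalasin D at 50 µM takes them below detection.

Verify this in your line with four movies at identical DMSO: solvent only, 10 µM latrunculin B, 50 µM cytochalasin D, and the pair combined. Keep the cells alive, as fixing damages the strands, and score the brightfield channel so that a lost actin signal cannot pass for a lost bridge. The combined movie carries the most weight. Ordinarily you get only around one tube per hundred cells, which is too near zero to demonstrate removal.

Then rinse and keep filming, because it is not a given that cells tolerate this dose. If latrunculin leaves or adds bridges, both cytochalasin movies lack them, and normal shape and movement return, use cytochalasin D for the companion movie. Otherwise, try a different concentration or compound.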